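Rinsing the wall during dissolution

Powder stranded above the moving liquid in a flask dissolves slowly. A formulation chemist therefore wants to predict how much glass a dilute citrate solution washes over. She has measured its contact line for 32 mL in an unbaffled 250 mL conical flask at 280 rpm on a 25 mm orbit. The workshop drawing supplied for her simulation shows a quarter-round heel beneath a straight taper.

A quarter-round heel ends vertically, so it meets the taper at an angle absent from real glassware. Though trivial in volume, this kink can put the simulated crest and tail up to some 15 mm low, with a spurious shoulder that wetting adjustments will not cure.

Redraw the heel, of radius r, to span 90° + α, where α is the taper from vertical. It should end at height r(1 + sin α), a distance r(1 − cos α) inside the maximum inner radius. Because the improvement's size is uncertain at these settings, confirm it against the measured line.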